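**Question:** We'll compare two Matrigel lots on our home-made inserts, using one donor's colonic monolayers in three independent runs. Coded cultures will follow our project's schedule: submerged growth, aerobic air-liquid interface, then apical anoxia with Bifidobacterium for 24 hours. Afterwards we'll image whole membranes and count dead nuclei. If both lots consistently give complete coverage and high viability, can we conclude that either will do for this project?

**Best answer:** The usual worry is that nuclear staining overlooks detached cells, but your whole-membrane images would show any holes.

What remains is a "no difference" verdict on a culture surface. Such verdicts mislead when the trial spares the cells a hardship that they'll meet in use. Matrigel-coated 0.4 µm PET is the example here: it looks fine aerobically, then fails under anaerobic coculture, which calls for a dried collagen film on 8 µm PET.

That error requires a gap between test and use, and you have none. You score after the same oxygen withdrawal, organism and duration as in the project, so any weakness relevant to survival has had its chance to appear. Yes, that result would show both lots to be adequate for this donor and schedule. Use either and carry on with your existing inserts.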